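Dear student,

When a measurement rises with some incidental trait, groups that differ in that trait can look different in the property you care about. In mapping proteins on DNA by antibody capture, certain sites seem heavily occupied because they yield extra DNA before capture, probably by fragmenting more easily. The remedy is to judge the captured DNA against the starting material. Now consider your plan.

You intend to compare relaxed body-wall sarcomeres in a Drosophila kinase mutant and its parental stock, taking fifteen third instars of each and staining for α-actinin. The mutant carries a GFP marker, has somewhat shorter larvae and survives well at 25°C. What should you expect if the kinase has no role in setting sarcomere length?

Your groups, like those sites, are unequal before measurement begins. Body size corresponds to DNA yield, and sarcomere length to apparent occupancy. Because sarcomeres can lengthen during growth, your mutant may show shorter ones without any specific defect.

Not every laboratory finds this, so plot sarcomere length against fibre length within each genotype in a pilot. Don't borrow the division used for DNA, since growing fibres also add sarcomeres. Instead, image VL3 throughout and compare larval means within a preset fibre-length window, such as 400–500 µm. Keep Tubby out of your controls, as it shortens sarcomeres, and record crawling, as reduced contraction can lengthen them.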